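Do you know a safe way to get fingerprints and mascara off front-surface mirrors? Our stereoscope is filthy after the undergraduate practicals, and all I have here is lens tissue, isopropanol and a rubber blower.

What you have is enough, provided the mirrors have a protective overcoat, as most do. Bare aluminium, silver or gold can scratch even under lens tissue, so check the specification or try a corner outside the field of view first.

1. Put on powder-free gloves and blow off all loose dust, since dragged grit causes most scratches. Leave the mirrors mounted if you can, to preserve alignment.
2. Lay tissue dampened with isopropanol on the mascara for about 30 seconds, then lift it straight off. Keep solvent away from glued edges.
3. Fold a fresh tissue into a soft pad, moisten it, and draw it slowly across once with almost no pressure. Never wipe dry.
4. Repeat with a new tissue each time, checking with a torch at a shallow angle. Streaks usually mean too much solvent or remaining grease.

If mascara survives, get distilled water and add a drop of plain washing-up liquid, then follow with clean distilled water and isopropanol. Use the soapy water and rinse without alcohol if the mirrors are acrylic. For bare metal, stick to blowing and rinsing, and tolerate faint marks, which will be well out of focus anyway.

Check alignment with nonius lines afterwards, and clean promptly after the next practical, because fingerprints can etch the coating.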